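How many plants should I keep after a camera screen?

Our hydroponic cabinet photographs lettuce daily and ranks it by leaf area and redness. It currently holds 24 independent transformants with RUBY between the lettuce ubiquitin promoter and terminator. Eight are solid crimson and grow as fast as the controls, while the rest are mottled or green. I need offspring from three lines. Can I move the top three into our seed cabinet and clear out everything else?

Best answer: Most people would keep the top scorers, let them self, and expect a thousand seeds apiece. Your camera, however, is selecting the plants least likely to deliver. Solid red lettuce with this cassette tends to yield about 0–50 selfed seeds, even with fast growth and yellow pollen. The fault seems to be on the male side, because normal pollen can still produce seed on them.

Start several staggered sowings of wild type now so that donors are blooming when the transformants begin. From the first open head, wipe donor pollen onto the crimson plants' stigmas. Tag those heads, collect them about two weeks later, and leave the others to self. Even then, expect tens of offspring per line, and count filled seed before reserving the next cabinet.

Keep at least six crimson lines to end up with three. Save some mottled plants too, since they usually set seed and can have solid red offspring.

The evidence covers few plants and cultivars, so compare tagged and untagged heads to see how yours behave.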